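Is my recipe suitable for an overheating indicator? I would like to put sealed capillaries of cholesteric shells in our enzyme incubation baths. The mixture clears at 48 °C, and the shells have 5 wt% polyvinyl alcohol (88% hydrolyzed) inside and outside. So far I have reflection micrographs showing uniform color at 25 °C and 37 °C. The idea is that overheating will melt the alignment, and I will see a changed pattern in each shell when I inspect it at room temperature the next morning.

Reading them the next morning means that any overheated shell must first cool from isotropic to cholesteric. With 88% hydrolyzed PVA at your concentration, shells can burst within seconds of that transition, so you may have no shells left to read. Checking them only while hot would miss this.

Switch both aqueous phases to at least 98% hydrolysis. I would use 5 wt% of a 99+% grade (85–124 kg/mol), dissolved at 90–95 °C. It also holds tangential anchoring up to clearing, whereas your present grade starts changing the texture roughly 1.5 K early. A longer-chain version of the 88% material will not prevent rupture.

Produce and anneal the shells while cholesteric. After clearing and cooling, they should show irregular fans, which relax very slowly and could provide your signal.

The evidence is qualitative and comes from a narrow set of short-pitch mixtures. Count the shells in one capillary, approach clearing at about 0.3 K/min, heat through it, film the cooling and recount. Check that the fans last overnight, and treat each triggered indicator as spent.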